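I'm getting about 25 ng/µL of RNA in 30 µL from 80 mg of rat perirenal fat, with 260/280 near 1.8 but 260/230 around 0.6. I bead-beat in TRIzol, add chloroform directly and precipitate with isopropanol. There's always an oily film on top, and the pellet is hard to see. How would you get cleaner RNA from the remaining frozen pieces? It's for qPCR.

Remove the fat before adding chloroform. Homogenize 50 to 80 mg, straight from frozen, in 1 mL TRIzol, then spin at 12,000 g for 10 minutes at 4°C. Pipette the pink liquid from beneath the fat into a fresh tube, repeating if oil remains.

Add 200 µL chloroform, shake, and spin cold for 15 minutes. Take about 400 µL of the aqueous phase and extract it again with an equal volume of chloroform. Precipitate with 500 µL isopropanol and 15 µg GlycoBlue so you can see the pellet. Wash twice with 75% ethanol, remove the last drops after a quick spin, air-dry for five minutes and dissolve in 20 µL water.

The low 260/230 is probably guanidine or phenol carryover, exaggerated by dilute RNA. If it persists, mix the aqueous phase with an equal volume of 70% ethanol and use a silica column instead of precipitating. I'd start there if tissue is scarce.

Try one piece first, expecting only a few micrograms at best. Treat with DNase, include a no-RT control, and quantify by fluorescence if you can, since phenol inflates absorbance readings. Your existing RNA may also be usable: if fivefold dilutions of RNA into the RT shift Cq by about 2.3 cycles each, inhibition isn't a concern.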